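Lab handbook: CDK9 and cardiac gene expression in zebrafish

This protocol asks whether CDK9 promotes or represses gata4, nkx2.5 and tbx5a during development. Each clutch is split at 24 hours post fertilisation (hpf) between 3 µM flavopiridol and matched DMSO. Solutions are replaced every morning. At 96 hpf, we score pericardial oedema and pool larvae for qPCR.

Measure both the transcripts and polymerase II Ser2 phosphorylation within hours of dosing, and again through to harvest. Daily replacement does not guarantee inhibition. Phosphorylation can be back to normal by 96 hpf, and gata4 can pass from reduced to elevated, so the endpoint alone can give the wrong direction.

1. Freeze treated and DMSO siblings for RNA and protein at 27, 48, 72 and 96 hpf. Give the first collection priority, because later samples cannot reconstruct the initial response.
2. Blot for phospho-Ser2, Cdk9 and a loading control. Add total polymerase II if an antibody works, since less polymerase would otherwise look like less phosphorylation.
3. Divide normalised phospho-Ser2 in treated larvae by the value in same-age controls, which allows for developmental change. A climb towards one suggests adaptation. Plot Cdk9 alongside it, but count a rise only as a clue, because this protein responds inconsistently across systems.
4. Assign each gene's direction from the earliest RNA collected with the ratio clearly below one. Mark later reversals as possible rebound even if the ratio stays low, since transcripts can recover on their own. Oedema cannot replace the blot, because heart defects can outlast inhibition.
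5. Test the direction genetically and measure the Cdk9 protein remaining. A morpholino can remove most of the mRNA yet spare most of the protein, making a negative result uninformative.

If only 96 hpf material exists, record a response to prolonged exposure, noting that activity may have recovered and the change may be compensatory.

Establish the timing in our own fish, as the evidence is limited to semi-quantitative blots of whole larvae at one dose. The heart may differ, recovery has not been shown to cause the expression increase, and flavopiridol also inhibits other kinases.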